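BRICHOS is used to identify amyloid clusters that form on fibrils, by shutting down that route. Yet this chaperone also inactivates clusters already made from free protein, so their lost activity gets charged to the wrong pathway.

Isradipine is used to identify calcium waves that need L-type channels in the kidney's drainage funnel. Because it also inhibits T-type channels, the waves' disappearance possibly overstates that need. Each subtraction may remove more than intended.

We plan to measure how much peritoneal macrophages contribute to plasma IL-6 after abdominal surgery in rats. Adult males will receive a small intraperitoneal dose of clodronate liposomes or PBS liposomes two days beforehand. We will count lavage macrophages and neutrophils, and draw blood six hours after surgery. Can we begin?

Again, a treated-minus-control difference bears one target's name, while including whatever else was hit.

| Tool | Credited | Possible extra |
|---|---|---|
| BRICHOS | Fibril route | Other clusters |
| Isradipine | L-type channels | T-type channels |
| Liposomes | Cavity macrophages | Liver Kupffer cells |

Kupffer cells can make IL-6, so the cavity's share could be inflated.

In mice, even 0.0625 mg, which clears cavity macrophages without overt neutrophilia, removes most Kupffer cells within a day and apparently some omental macrophages. TIM4-negative replacements then mask the loss. For your rats this is a suspicion, so first count macrophages in lavage, liver and omentum at 24 hours, surgery and endpoint, using rat-validated markers. If loss extends beyond the cavity, test rescue with purified cavity cells or report depletion across several tissues.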